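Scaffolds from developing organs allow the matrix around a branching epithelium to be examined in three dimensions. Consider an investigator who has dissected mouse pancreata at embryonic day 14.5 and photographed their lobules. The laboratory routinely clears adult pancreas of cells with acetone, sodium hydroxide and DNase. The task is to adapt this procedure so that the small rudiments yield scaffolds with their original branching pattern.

At this age, the matrix is probably too weak to stand without cells, and even brief, dilute alkali can collapse it. It must therefore be crosslinked while the cells are intact. Agitate fresh rudiments for 5 minutes at room temperature in freshly prepared 5 mM EDC, a carbodiimide, in 0.1 M MES, pH 4.7. Follow with acetone for 30 minutes, 10 mM NaOH until transparent (about 8 minutes), and DNase, rinsing between treatments. Because the supporting evidence is qualitative, verify cell removal and compare lobules and basement membranes with native tissue.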